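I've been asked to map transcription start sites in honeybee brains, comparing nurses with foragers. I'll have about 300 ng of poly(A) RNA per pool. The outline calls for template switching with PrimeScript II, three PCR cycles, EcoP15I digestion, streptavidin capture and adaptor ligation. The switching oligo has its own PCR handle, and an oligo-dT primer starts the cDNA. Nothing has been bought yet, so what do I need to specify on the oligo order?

The usual choice would be to biotinylate just the switching oligo, but then I should expect the bare oligo-dT primer to give byproducts carrying its own sequence. Bench experience is that 5′ biotin-TEG on that primer suppresses them, though by how much is unknown. I'll specify it on both oligos and on the first-PCR primer matching the switching oligo, and I'll reuse the modified oligo-dT in that PCR. Since poly(A) ends can then reach the beads too, I'll select 5′ tags by amplifying from the ligated adaptor and the switching oligo's handle.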